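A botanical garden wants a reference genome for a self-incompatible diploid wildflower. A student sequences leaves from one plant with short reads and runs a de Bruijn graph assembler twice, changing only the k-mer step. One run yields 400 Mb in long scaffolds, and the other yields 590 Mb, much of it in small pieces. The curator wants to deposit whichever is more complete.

**1. Does the larger assembly contain more of the genome?**

It may well contain less. When a diploid is about 1% heterozygous or more, a minor setting change can fragment the assembly, probably leaving alleles on separate contigs. Length can rise by around half even as real sequence disappears. A sharp fall in total length between 200 bp and 1 kb cutoffs is a warning, although filtering repairs nothing.

**2. Which measurements should decide the matter?**

The student should obtain expected heterozygosity and haploid size from raw-read k-mers. For each assembly, she should then map the reads, remove duplicates, call SNPs, and divide their number by assembly length. Expected depth is roughly the mapped bases divided by haploid size. Separated alleles share out the reads and hide their differences, lowering both depth and heterozygosity. She should favor the contiguous assembly that meets expectations.

**3. Would the correct total length guarantee accuracy?**

It would not, because expansion and collapse can cancel. Regions with unusually high depth and heterozygosity may hold merged copies. Evidence across species is thin, so she should also test neighboring settings on this plant.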